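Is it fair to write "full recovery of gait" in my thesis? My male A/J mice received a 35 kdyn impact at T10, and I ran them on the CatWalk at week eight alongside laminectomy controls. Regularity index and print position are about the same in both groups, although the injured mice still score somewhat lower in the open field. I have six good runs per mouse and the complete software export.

**Best answer:** Not yet. Look at the actual values for your controls. A/J mice tend to have a regularity index around 50% and unusual print positions with the cord intact. Matching such controls says little about recovery, and your remaining open-field deficit suggests that these measures are missing something.

Open the support columns in your export, because that is where a lasting deficit is most likely to appear in this strain. The main one is girdle support, calculated as 100 × time standing on the forepaw pair alone or hindpaw pair alone / time analyzed. Next comes four-paw support. Both can pick up redistributed weight in an animal whose footfall order was never tidy.

Reduce your six runs to one mean per mouse and test against your laminectomy group, allowing for a shift either way. Add speed to the model as a check, since slow mice keep more paws down.

The evidence for these outcomes is still thin. Label the reanalysis exploratory, and specify them in advance if you repeat the experiment.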